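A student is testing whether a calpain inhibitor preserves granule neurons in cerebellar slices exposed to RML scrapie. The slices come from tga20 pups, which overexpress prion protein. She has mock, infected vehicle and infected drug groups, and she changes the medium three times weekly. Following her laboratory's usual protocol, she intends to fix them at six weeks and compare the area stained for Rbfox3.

Question 1. When would a six-week harvest be too early for this sort of comparison?

Answer. It would be too early with wild-type slices, which can follow roughly the living animal's timetable. With RML, their prion load levels off at about eleven weeks, but detectable neuron loss takes about twenty. Those cultures should be maintained for comparisons on days 140–168, although the dates are approximate and need checking against controls.

Question 2. Does that concern apply to her cultures?

Answer. It does not, because her donors overexpress prion protein. Their slices degenerate much sooner, and six weeks is the usual endpoint for that system. Borrowing the wild-type schedule would add months of feeding without a reason.

Question 3. How should she proceed?

Answer. She should fix at six weeks as planned and measure Rbfox3 area in the granule layer. As in any protection assay, she first confirms that infected vehicle slices have less staining than mocks of the same age. She then compares drug with vehicle to see how much loss was prevented.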